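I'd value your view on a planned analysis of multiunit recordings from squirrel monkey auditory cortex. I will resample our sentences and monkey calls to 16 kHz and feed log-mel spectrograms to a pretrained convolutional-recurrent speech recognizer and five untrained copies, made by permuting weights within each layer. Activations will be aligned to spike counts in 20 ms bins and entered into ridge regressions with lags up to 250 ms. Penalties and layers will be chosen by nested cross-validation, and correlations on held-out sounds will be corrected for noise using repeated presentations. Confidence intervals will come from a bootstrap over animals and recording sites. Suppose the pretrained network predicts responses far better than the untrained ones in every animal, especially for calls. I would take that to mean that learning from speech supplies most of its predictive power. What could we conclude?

A held-out correlation measures how much response-related information a linear model can extract from the features. Auditory cortex follows onsets, envelope and spectral energy, all of which are already in the log-mel input. With lags up to 250 ms, any network that merely passes that input along could predict well.

So what would I see if speech learning added nothing beyond those acoustics? The pretrained network would still score well, while the permuted copies might score badly. Permutation preserves each layer's weight distribution, but breaks its coordination with biases, normalization statistics and recurrent gates. Activations can saturate, fade or become unstable, losing information that was present at the input. A large gap could therefore reflect damage in the comparison networks. All five copies would share that weakness, and it would recur in every animal.

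The larger advantage for calls does not settle this. Calls might drive strong, simple onset or frequency-tuned responses that any intact acoustic representation captures. Resampling also removes everything above 8 kHz, where squirrel monkey calls have energy. That limits overall prediction, but both kinds of network receive the same input, so it does not itself explain their difference.

I am less worried about selection bias, since penalties and layers are chosen within nested cross-validation. Noise correction applies the same ceiling to both models at each site, so it should not create their ranking. Neither step, however, tells me how much prediction was available without any learning.

As planned, you could conclude that trained weights predict better than permuted ones, but I am quite sure that crediting most of the predictive power to speech learning risks overstatement. I would make one change: fit the log-mel spectrogram directly, using the same lags, folds and noise correction, and judge the pretrained network's gain in explained variance over the better of that baseline and the permuted copies. If the spectrogram alone achieves most of the pretrained performance, the claim fails.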